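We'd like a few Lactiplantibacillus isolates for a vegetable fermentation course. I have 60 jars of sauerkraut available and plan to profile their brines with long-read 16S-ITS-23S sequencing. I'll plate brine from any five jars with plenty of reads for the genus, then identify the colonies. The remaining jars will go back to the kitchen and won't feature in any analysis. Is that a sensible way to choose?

It is. Trouble arises when a zero in these profiles is used to cap abundance, because even a common genus can go unseen. Evidence for that is sparse and inconsistent between labs, so anyone needing such a cap should first test their workflow with a mock containing the target.

You are acting only on positives, and you will confirm them by culture. Overlooking a good jar would merely cost you one candidate. Rank the jars by their share of Lactiplantibacillus reads and plate the top five.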